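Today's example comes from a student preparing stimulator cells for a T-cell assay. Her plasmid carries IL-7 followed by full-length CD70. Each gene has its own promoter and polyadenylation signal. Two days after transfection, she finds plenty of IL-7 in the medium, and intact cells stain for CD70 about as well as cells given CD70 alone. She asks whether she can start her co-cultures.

Some of you will have spotted a secreted protein sitting ahead of a type II membrane protein. Let us recall when that arrangement causes concern. If a 2A peptide joins the two in a single reading frame, the membrane protein in second place can all but disappear from the surface, even though the cytokine comes out normally. The evidence is limited, but in that setting we would start with the membrane protein in front and compare both orders.

Now look at what she actually built. Two promoters and two polyadenylation signals give her two messenger RNAs. A ribosome making CD70 starts at the CD70 start codon, without having passed through IL-7. The position of the genes on her map therefore says nothing about their order of translation. Her staining also shows directly that the ligand reaches the surface.

So she should go ahead with the plasmid she has. She sets up the co-cultures with empty-vector and single-gene controls, keeps the ratio of stimulators to T cells constant, and reads the response in the ordinary way.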